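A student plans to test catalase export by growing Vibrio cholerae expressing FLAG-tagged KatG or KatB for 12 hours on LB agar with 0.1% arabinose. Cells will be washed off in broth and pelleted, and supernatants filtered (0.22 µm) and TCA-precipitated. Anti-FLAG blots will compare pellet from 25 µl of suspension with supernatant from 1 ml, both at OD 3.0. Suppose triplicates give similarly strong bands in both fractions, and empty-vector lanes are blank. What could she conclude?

I'll follow a cell through those 12 hours. At first it divides freely, but it ends up in a crowded lawn, short of oxygen and nutrients and full of overexpressed catalase. Some neighbours die and spill their contents, which stay nearby until the broth collects them. Arabinose may add to the strain, since it can disturb wall synthesis in V. cholerae and produce fragile, rounded cells. Then comes washing off and spinning, which can break the weakest. The filter removes intact cells, but catalase from burst ones passes through and precipitates just as exported catalase would.

How much breakage would I need to explain the blot? The supernatant lane represents 1,000 µl and the pellet lane 25 µl, a 40-fold difference. Equal bands therefore put about one part in 41, roughly 2.4%, outside the cells, assuming good TCA recovery and unsaturated signals. Even with half lost during precipitation, it would be only about 5%. Lysis of a few cells in a hundred is entirely plausible in such a lawn, so this alternative could supply the whole signal.

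Do the controls help me? Blank empty-vector lanes show that the bands are the tagged proteins, but those cells have no FLAG to spill. Triplicates would reproduce routine lysis as faithfully as secretion.

She could conclude that both catalases are expressed and overwhelmingly cell-associated, with a few percent recovered in the supernatant, but she could not conclude that they are exported. I think lysis is the likelier source. I would probe the same fractions for a cytoplasmic protein such as RNA polymerase or a FLAG-tagged cytoplasmic control, quantify against a pellet dilution series, check cell shape and sample earlier. Export becomes credible only if the released fraction of catalase clearly exceeds that of the marker, with a periplasmic marker to check for outer-membrane leakage.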